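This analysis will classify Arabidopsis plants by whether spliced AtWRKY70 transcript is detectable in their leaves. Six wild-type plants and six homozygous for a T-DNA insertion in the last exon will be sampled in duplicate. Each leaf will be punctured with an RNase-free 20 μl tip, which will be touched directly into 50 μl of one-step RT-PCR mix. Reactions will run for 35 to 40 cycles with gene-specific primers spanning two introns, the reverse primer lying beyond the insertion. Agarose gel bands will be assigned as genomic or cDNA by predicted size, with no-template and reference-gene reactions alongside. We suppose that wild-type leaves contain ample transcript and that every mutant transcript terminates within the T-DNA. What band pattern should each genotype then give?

The tip transfers a little RNA and genomic DNA, so both templates need considering. In wild type, spliced RNA gives the short product, while genomic DNA gives one longer by the two introns. The short, abundant cDNA should compete well, so the genomic band may be faint or absent.

In the mutant, transcripts end within the T-DNA and never include the reverse primer site, so they cannot yield the spliced product. Mutant genomic DNA retains both primer sites, but the insertion now lies between them. A T-DNA normally adds several kilobases or more, beyond what an extension time chosen for this short amplicon will copy. The ordinary genomic band therefore disappears too.

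Crude template and 35 to 40 cycles could produce a nonspecific band. To cause a wrong call, however, it would have to match the predicted cDNA size in both duplicates with gene-specific primers. That is unlikely, and primer dimers or faint products of other sizes would not affect scoring. Sequencing one wild-type band would settle any doubt.

A more practical risk is that a puncture transfers too little material, because a failed sample looks just like a mutant. The duplicates and reference-gene reactions address this, provided the reference gives a spliced product distinguishable from its genomic one. Occasional failures are plausible, but would hardly track genotype across twelve plants.

Wild-type plants should therefore show the cDNA-sized band, with or without the larger genomic band. Homozygous mutants should show neither AtWRKY70 band, while remaining positive for reference cDNA, and the no-template lane should be blank. A normal-sized genomic band in a supposed mutant would suggest an intact allele or contamination. The mutant result means that no spliced transcript spanning the insertion is detected, although truncated upstream RNA may still be present.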